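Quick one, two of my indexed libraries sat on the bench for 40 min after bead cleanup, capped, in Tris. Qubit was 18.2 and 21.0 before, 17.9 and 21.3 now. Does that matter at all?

No, that doesn't matter. Cleaned, double-stranded libraries are stable in Tris at room temperature for far longer than 40 minutes, and the caps prevent meaningful evaporation. Your readings moved by less than 2%, in opposite directions, which is ordinary Qubit and pipetting variation.

There's no need to repeat the cleanup or measure again. Pool using the latest values, and keep the libraries at 4 °C if you're using them within a few days, or at −20 °C for longer.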